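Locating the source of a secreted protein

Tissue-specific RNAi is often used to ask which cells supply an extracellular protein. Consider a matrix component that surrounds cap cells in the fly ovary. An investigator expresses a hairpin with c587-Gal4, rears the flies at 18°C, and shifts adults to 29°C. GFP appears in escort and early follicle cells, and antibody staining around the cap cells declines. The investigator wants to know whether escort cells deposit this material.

Inferring transport from the GFP pattern is unsafe, because RNAi can act where the reporter is invisible. With c587, expect knockdown in cap cells besides escort and early follicle cells, even on this temperature schedule. Cap cells may simply have stopped making their own matrix.

Identify them independently of Gal4, and compare their intracellular protein and transcript signals with those of control cap cells. This check matters because the evidence covers few targets. Assign a source only after using another driver or cell-specific rescue, also validated by staining.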